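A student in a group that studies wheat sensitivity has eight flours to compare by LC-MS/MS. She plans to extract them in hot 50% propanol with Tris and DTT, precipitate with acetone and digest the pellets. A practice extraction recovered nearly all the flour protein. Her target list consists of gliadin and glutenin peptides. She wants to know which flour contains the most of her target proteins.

Keep the hot propanol extraction for all eight flours.

1. Why does it suit her? Her targets are gluten proteins, which dissolve well in hot aqueous propanol with a reducing agent.

2. When would high protein yield mislead? It can hide losses of salt-soluble amylase/trypsin inhibitors, particularly 0.19, 0.53 and WASI. Ammonium bicarbonate tends to give higher inhibitor totals, although reports conflict and anyone measuring them should compare both extractions.

3. Does that change her plan? No, those inhibitors are absent from her list, so she proceeds as usual.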